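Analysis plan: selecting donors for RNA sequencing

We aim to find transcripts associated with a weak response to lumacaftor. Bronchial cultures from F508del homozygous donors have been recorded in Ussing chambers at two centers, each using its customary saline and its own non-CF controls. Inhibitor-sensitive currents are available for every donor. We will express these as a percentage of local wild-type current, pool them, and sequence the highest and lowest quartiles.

Before ranking donors, we will check both centers' bath recipes for phosphate and apical sodium. Omitting phosphate can cut lumacaftor-rescued current by more than half while sparing wild-type current, so local normalization could leave good responders in the bottom quartile.

Cultures recorded without either ingredient will be remeasured, with vehicle and wild-type controls, in a shared solution containing 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ bilaterally, with KCl reduced accordingly. Apical sodium will be retained because the enhancement requires it. Quartiles will come from 100 × I(corrected)/I(wild-type), using CFTRinh-172-sensitive currents from matching solutions, never rescaled values.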